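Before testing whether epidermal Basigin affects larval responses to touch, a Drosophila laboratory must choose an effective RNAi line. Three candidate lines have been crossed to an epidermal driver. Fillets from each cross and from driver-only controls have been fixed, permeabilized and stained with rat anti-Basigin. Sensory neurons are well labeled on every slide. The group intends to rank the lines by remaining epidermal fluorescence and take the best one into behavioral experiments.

A knockdown can be measured only if the stain detects the protein in control epidermis. When fixation precedes the primary antibody, Basigin may give no specific epidermal signal in any genotype, although neurons and neuromuscular junctions look excellent. Ranking these slides could amount to ranking background. Fixation may mask the epitope, but the cause is unknown. The remedy is to let the antibody bind first.

1. Dissect fresh larvae of every genotype. Set aside some control fillets for fixed-first and no-primary processing.
2. Cover the living fillets with rat anti-Basigin for 15 minutes at room temperature. Begin at 1:100 in saline, omitting detergent so that membranes stay intact.
3. Rinse in three changes of PBS lasting 3 minutes apiece.
4. Transfer straight to 4% paraformaldehyde and shake gently for 18 minutes at room temperature.
5. Wash, permeabilize and block with Tween-20, which this antibody is reported to need instead of Triton X-100. Try 0.3%, although no optimum is established. Tween-20 will not rescue fixed-first tissue.
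6. Counterstain with anti-Coracle to locate cell borders and anti-HRP to locate dendrites.
7. Add secondaries, wash and mount, keeping Triton out throughout.
8. Image all groups at the same settings.

Inspect the driver-only epidermis first. Basigin should overlap Coracle at cell borders and along some dendrite segments. Optimize the dilution on this epidermal pattern, then hold it constant across genotypes. Measure borders away from dendrites, where neuronal protein could contribute, and subtract the no-primary background. Favor the line with the greatest consistent loss relative to live-stained controls. Such a loss also supports the specificity of the stain.

This procedure misses intracellular Basigin, and the evidence for it is qualitative and limited to one antibody, so repeat any close ranking. Compare the control pattern with GFP protein traps as well, since antibody binding can rearrange proteins on live cells.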